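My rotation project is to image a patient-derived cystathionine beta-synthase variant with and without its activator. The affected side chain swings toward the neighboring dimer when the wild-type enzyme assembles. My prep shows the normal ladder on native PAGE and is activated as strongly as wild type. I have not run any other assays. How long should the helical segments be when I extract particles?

You may have no segments to extract. A residue that reorients on assembly belongs to the interface, and changing it can leave mostly free dimers on grids. Those dimers can still be activated, and a ladder does not demonstrate long filaments under freezing conditions.

Measure melting temperatures alongside wild type and calculate ΔTm = variant − wild type. Compare half-activation temperatures after preheating too, ideally including a nonpolymerizing control. Lower values reinforce the warning without proving disassembly, because domain instability lowers them as well.

Given the position, begin with dimer-sized blob picking regardless. Make the box 1.5–2 times the dimer's longest dimension, pick again at a larger size for pairs, and apply no helical symmetry. Add tracing if raw images or reference-free classes show filaments. Before calling them absent, check wild type frozen at matching concentration and in matching buffer.

Screen the activator sample separately, after confirming that it stays soluble. Some interface variants still polymerize, and the available imaging is too preliminary to predict yours.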